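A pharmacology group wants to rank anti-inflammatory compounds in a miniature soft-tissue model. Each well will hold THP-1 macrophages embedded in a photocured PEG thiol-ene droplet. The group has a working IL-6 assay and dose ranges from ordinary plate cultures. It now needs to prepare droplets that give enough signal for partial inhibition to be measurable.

Macrophage signal is approximately cells loaded × fraction surviving × fraction differentiated × secretion per macrophage. Differentiating on plastic secures the third factor but endangers the second, because macrophages can tolerate radical encapsulation much worse than monocytes do. Since PMA diffuses into cured gels, differentiation can wait. It follows that you should embed suspension monocytes, cure, and then give 200 nM PMA for 72 hours, washing before dosing. Laboratories disagree about this survival advantage, so verify both fractions in your droplets with live/dead staining and macrophage markers.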